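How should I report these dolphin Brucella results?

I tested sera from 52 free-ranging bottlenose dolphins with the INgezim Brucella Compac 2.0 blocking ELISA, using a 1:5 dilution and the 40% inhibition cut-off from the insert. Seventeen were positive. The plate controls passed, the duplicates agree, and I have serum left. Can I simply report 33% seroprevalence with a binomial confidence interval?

Best answer: Retest first, because 33% is probably too high. Concentrated dolphin serum can hinder the kit's antibody, probably through nonspecific blocking. Expect roughly a quarter of unexposed dolphins to read positive at 1:5, and several percent at 1:10. Rerun everything at 1:20, using 5 µL serum and 95 µL diluent, and keep the 40% cut-off. Going to 1:40 risks missing infected animals. Report 1:20 as provisional, since the evidence is thin. To check it, run known-negative and culture-positive dolphin sera at all four dilutions, and choose the one detecting the most positives without false positives.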